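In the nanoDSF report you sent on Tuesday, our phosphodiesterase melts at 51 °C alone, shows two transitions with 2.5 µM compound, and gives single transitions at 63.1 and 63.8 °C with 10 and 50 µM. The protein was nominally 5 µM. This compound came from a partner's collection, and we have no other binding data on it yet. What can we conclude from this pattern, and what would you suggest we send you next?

The compound binds, probably tightly. Two transitions at half an equivalent are what we'd expect from free and bound protein melting separately.

We can't give a Kd yet, though. Reversible binding at equilibrium should add several degrees between 10 and 50 µM, and we saw only 0.7 °C. That suggests very slow dissociation, covalent attachment or limited solubility.

Please send about 200 µg of protein with a measured active concentration, 20 µL of 10 mM compound and, if your partner agrees, its structure and purity. We'd run twelve concentrations from 0.5 to 100 µM, clustered between 2.5 and 10 µM, with compound-only controls and a solubility check. A known reversible inhibitor would make a useful comparison. If binding is noncovalent and Tm flattens at one equivalent, we could estimate Kd from the ligand-free and first saturated points, since fitting the plateau understates affinity. That empirical estimate would need independent confirmation.

Meanwhile, intact mass spectrometry is your quickest test for an adduct, and an activity assay with preincubation and jump dilution would show potency and reversibility.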